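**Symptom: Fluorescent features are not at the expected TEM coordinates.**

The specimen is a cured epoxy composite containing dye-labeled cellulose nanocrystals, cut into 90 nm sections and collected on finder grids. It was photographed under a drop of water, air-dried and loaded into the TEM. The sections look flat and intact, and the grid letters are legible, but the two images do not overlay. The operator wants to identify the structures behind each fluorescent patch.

**Likely cause:** The microscopes display the section at different orientations and scales, so ordinary image registration is needed.

Drying between images can destroy a correlation when crystals lie loose in water, where they drift independently and clump. Those samples need to be deposited in about 1% gelatin before imaging. Here the crystals are locked in cured epoxy, and evaporating water cannot rearrange them. Keep the existing grid and data.

**Action:**

1. Find the recorded square at low magnification, and use an asymmetric letter to check for mirroring.
2. Choose at least three widely spaced landmarks that are visible in both images and do not lie on one line. Prefer features of the section itself, such as corners, in case it has shifted as a whole.
3. Fit an affine transformation to account for translation, rotation, scale and uniform shrinkage.
4. Test the fit on a landmark that you did not use.
5. Inspect the predicted positions at low dose, since the beam can distort resin.

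If a local offset remains, add nearby landmarks and refit.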